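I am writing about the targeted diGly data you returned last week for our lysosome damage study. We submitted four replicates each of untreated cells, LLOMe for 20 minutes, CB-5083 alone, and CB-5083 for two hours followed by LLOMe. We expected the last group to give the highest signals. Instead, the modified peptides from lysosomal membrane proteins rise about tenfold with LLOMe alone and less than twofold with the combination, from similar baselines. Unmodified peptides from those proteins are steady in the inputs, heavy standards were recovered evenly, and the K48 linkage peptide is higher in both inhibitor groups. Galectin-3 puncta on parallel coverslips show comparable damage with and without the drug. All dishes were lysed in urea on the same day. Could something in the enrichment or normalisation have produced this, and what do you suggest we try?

The likeliest explanation is biological: two hours of CB-5083 trapped ubiquitin in conjugates, leaving too little free for the burst after LLOMe. The raised K48 signal and comparable galectin-3 puncta both fit this. However, p97 inhibition does not have this effect in every system, so it needs checking in your cells.

Steady inputs and even standard recovery argue against normalisation or enrichment problems. The exception is if the standards were added after enrichment, when they would miss competition for the antibody from extra diGly peptides. Your similar baselines make that unlikely, but enriching a quarter of the input with standards added beforehand would settle it.

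First, blot leftover lysate for free ubiquitin and ubiquityl-H2A or H2B, without boiling the urea samples. A fall in both inhibitor groups would support depletion. Staining spare coverslips with FK2 should also show less ubiquitin on galectin-3 puncta.

Then run a small imaging pilot, adding CB-5083 two hours before, 15 minutes before, or together with LLOMe. If depletion is the cause, I would expect shorter exposures to restore the response. If the long pretreatment is essential, test for rescue by ubiquitin overexpression.

To ask whether p97 clears these proteins, I would give LLOMe for 20 minutes, wash out into CB-5083 or DMSO, and collect at 0, 1, 2 and 4 hours. Both arms then start equally ubiquitylated, and the effect you expected should appear as slower loss of the diGly peptides.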